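In deep-sea thyasirids from soft trench sediment, box cores and sledges can yield hundreds of small specimens while missing the large ones. Small shells can be less angular, with a weaker lunule, posterior sulcus and commarginal undulations, so treating them as full-grown risks a wrong size, a wrong genus or a duplicate species name. Ripe gonads do not settle the matter, because bivalves can keep growing after maturity.

The gear difference is known from “Axinulus” roseus, whose large shells can be recovered by a deep-digging trawl, though the evidence for the trawl's advantage is thin. Large animals may burrow below the reach of sledges and the sieved part of cores. Alternatively, they may be rare or patchy, so that a trawl's track matters more than its digging.

In any survey, more specimens cannot remove a bias that all the samples share. A larger form shouldn't be assumed in other species or sediments, but take these cheap precautions with any similar burrowing bivalve.

1. Alongside cores and sledge hauls, examine any available samples from trawls that dug deeply and brought up abundant sediment. These can recover large shells missed by sledges and by 0.25-square-metre cores sieved to 20 cm, at the cost of extra sorting.
2. Compare the largest shells by gear, including shells sorted as related species. If larger ones appear, try prodissoconch characters or DNA to confirm their identity.
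3. Measure a size series to 0.1 mm and describe small and large shells separately. This is a workable way to record changes in form.
4. State the gear and sieved depth, and report the size of ripe specimens separately from the observed maximum.

If you have no suitable trawl material and your conclusion depends on full-grown size, try sieving the next few cores below 20 cm separately. Large animals there are a reason to sieve deeper routinely. Finding none leaves rarity and patchiness open.

Cores and sledges remain adequate for detecting an abundant species, and cores give a minimum density. A small ripe specimen does show that the species can mature at that size.

Call the species minute when deep-digging, large-volume samples from several sites yield many specimens with the same small upper limit. If they yield larger individuals of the same species, revise the diagnosis. Without such samples, do not delay the description or add ship time on this account. Write: “Shell to X mm in the material examined; full-grown size and form remain unconfirmed.”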